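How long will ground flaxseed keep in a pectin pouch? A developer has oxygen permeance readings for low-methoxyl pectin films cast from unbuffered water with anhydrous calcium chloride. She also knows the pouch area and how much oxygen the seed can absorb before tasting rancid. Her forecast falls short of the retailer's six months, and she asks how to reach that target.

The usual fix is more calcium chloride, but that risks cracks and keeps the mixture acidic. Oxygen accumulates at permeance × area × partial pressure difference, so oxygen-limited shelf life varies inversely with permeance. Permeance probably depends on calcium bridging pectin's charged carboxyls, whose fraction is 1/(1 + 10^(3.5 − pH)). Chloride's pH of 3.5 gives half, while propionate's 4.8 gives nearly all. Therefore substitute 1.68 g calcium propionate per gram of chloride, keeping calcium constant. Evidence for lower permeance is mixed, so measure both films in replicate, at matched thickness and warehouse humidity, before forecasting again.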